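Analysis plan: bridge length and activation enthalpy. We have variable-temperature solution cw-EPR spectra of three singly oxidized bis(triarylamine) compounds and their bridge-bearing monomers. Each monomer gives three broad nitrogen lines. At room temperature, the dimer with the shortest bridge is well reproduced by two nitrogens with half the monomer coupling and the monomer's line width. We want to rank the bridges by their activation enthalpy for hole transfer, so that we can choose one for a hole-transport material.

The halved-coupling fit establishes neither fast exchange nor negligible protons, because hopping narrows unresolved proton structure while finite rates add broadening, and these can cancel. Nitrogen-only simulations could therefore distort the ranking. We will measure proton couplings by frozen-solution ENDOR, confirm that monomer and dimer agree, and exchange the largest isotropic couplings alongside nitrogen. At each temperature, we will refit the monomer's residual width with those protons included, fix it, and fit only the dimer's rate before Eyring analysis. Because evidence for this bias is limited, we will also compare proton-free fits.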